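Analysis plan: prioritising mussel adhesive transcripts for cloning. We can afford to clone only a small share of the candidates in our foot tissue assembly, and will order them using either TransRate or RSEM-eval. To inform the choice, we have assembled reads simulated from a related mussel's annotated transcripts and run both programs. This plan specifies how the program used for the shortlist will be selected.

We will compare the programs both with and without bottom-scored contigs, and declare one better only if the comparisons agree. Accurate contigs can surrender all their reads to longer contigs containing them. A single correlation would blend this redundancy penalty with the grading of other candidates, and could favour a different program for that reason alone.

Accuracy for reciprocal best matches will be F = 2PR/(P + R), with P the correct fraction of the contig and R the correctly recovered fraction of the transcript. Unmatched contigs will be tallied separately.

After plotting scores against F, we will flag TransRate's minimum and nonpositive RSEM-eval impacts, checking accurate flagged contigs for containment and absent reads. Spearman correlations, with average ranks for ties, will be computed on all matches and on the common subset flagged by neither program. We will tabulate flagging rules and totals, set sizes, correlations and their differences with paired bootstrap intervals.

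The subset will never be presented alone, because it is selected on the tested scores. Should the rankings conflict, the shortlist will carry both scores and an explanation of the disagreement.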